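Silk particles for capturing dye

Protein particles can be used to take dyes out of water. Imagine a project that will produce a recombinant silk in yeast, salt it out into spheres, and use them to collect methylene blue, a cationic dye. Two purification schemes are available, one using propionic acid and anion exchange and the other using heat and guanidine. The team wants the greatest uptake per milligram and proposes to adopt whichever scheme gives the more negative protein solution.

Make spheres from both stocks and measure their dye uptake before adopting either scheme. The charge of a dissolved silk need not predict the charge of the particles it forms.

The known example is a batch of MS2(9x) silk from E. coli. Its acid-purified form is the less negative in solution, but gives porous spheres with about double the negative zeta potential. Under the recipe below, these take up roughly 70% more doxorubicin from water. Neither protein gels nor mass spectra tell the stocks apart. A yeast product collecting methylene blue may behave differently, so the example justifies a direct comparison without settling its outcome.

First examine each stock for nucleic acid, using A260/A280 or a nucleic acid stain. The extra charge of acid-route spheres probably reflects how the chains pack, but that route has no DNase step, and carried-over nucleic acid could account for it as well. Where contamination appears, it is worth digesting with nuclease, removing the fragments, and testing whether uptake changes.

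Next adjust both stocks to 10 mg/ml. Mix each with ten volumes of 2 M potassium phosphate at pH 8, allow 2 hours at room temperature, and dialyze the spheres overnight against water. To record sphere charge too, dialyze a separate portion against 10 mM NaCl.

Suspend 1 mg of spheres in 1 ml of 25 µg/ml aqueous dye and leave overnight. Prepare replicates, and include a tube of dye alone to detect losses to the walls. Centrifuge, then determine the remaining concentration from a calibration curve. Calculate:

Uptake = (initial concentration − remaining concentration) × volume / sphere mass.

If both preparations remove nearly all the dye, repeat with more dye so that a difference can show. The team should adopt the scheme whose spheres, made from clean stock, capture more methylene blue.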